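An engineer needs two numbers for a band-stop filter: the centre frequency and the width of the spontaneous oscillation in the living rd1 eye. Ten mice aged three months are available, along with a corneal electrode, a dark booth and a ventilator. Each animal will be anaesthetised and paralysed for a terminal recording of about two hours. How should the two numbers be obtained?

Begin at the source. Coupled bipolar and AII amacrine cells generate the voltage, with timing that depends on potassium conductances and inhibition. Their cycle length T places the peak at 1/T, and irregularity between cycles broadens it.

An anaesthetic that reaches this circuit can therefore change both numbers, and averaging cannot remove that bias. Urethane, the customary terminal agent, gives a tall peak near 7-8 Hz, roughly 1 Hz wide. A filter built on it would miss a 10-15 Hz rhythm.

We need a drug whose target the oscillator does not depend on. NMDA blockade spares the rhythm in isolated retina, which points to ketamine (87.5 mg/kg) with xylazine (10 mg/kg), intraperitoneally, without benzodiazepines. Paralysis does not cause the slowing, but requires established surgical anaesthesia, ventilation, previously validated top-ups and continuous heart-rate monitoring.

Average five-second spectra and fit log P(f) = background(f) + A exp[−(f − μ)²/(2σ²)]. The centre is μ and the width is 2.355σ. Take medians across mice and widen for scatter, expecting 11-13 Hz and at least 5 Hz. Evidence is sparse and lacks awake confirmation, so keep the filter tunable.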